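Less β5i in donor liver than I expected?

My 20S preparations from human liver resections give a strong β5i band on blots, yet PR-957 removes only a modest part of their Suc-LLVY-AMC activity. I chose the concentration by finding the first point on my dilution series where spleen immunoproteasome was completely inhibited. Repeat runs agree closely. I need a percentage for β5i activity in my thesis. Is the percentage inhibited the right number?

Best answer: It may be too low, however reproducible. Some liver β5i sits alongside β1 and β2, and that intermediate takes more PR-957 to silence than immunoproteasome or β1i–β2–β5i. Its leftover signal looks like constitutive β5. Set your concentration using purified β1–β2–β5i instead: run matched dilution series and choose a point where it is fully inhibited but standard proteasome is untouched. Raising the concentration blindly risks inhibiting β5. This remains unvalidated in tissue, so include your liver preparation. Continued decline after immunoproteasome is blocked, before standard proteasome responds, suggests intermediates.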